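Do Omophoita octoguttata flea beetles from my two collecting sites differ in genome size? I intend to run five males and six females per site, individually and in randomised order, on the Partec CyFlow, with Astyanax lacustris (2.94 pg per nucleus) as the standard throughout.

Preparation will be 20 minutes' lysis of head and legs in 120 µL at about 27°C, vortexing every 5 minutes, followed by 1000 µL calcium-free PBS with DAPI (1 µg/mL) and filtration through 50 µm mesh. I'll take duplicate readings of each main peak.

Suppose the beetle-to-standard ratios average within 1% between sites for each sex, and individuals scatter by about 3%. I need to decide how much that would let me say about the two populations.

Each ratio measures DAPI fluorescence relative to fish nuclei, which differ from beetle nuclei in base composition and chromatin as well as DNA amount. Because DAPI prefers AT-rich DNA, conversion to picograms using 2.94 pg could be substantially biased. Between sites, however, the comparison involves the same species, sex, tissues and preparation, so the beetle-to-fish bias should cancel, while randomised order spreads staining and instrument drift across both groups.

Cancellation would be incomplete if the populations differed in repeats of unusual composition. Extra AT-rich satellite DNA would exaggerate a size difference, whereas GC-rich DNA would be undercounted. Yet hiding a 5% gain behind a true fluorescence shift of 1% would require the added DNA to stain at only about a fifth of the genomic average, or to be offset by other changes. That is possible, but nothing here suggests it, and similar genomes are the simpler explanation.

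Polyploid cells in heads or legs are a smaller concern. Their nuclei would form separate peaks at roughly twice or four times the diploid fluorescence, leaving the 2C position unchanged. Choosing the wrong peak in some beetles would produce twofold jumps, incompatible with 3% scatter, and choosing it consistently would still preserve the site comparison.

Precision sets the practical limit. With 3% scatter, the 95% interval on the site difference is roughly ±4.4% for males and ±3.9% for females. Combining them with sex as a factor narrows this to roughly ±2.7%, assuming a shared site effect.

The result would support the conclusion that the two populations have similar genome sizes, with no detectable difference by DAPI cytometry. Mean differences above roughly 3 to 4% overall, or about 5% within one sex, would be unlikely, while differences of 1 to 2% would remain unresolved. The plan is adequate for that claim, reported as ratios with confidence intervals and with any picogram values labelled as approximate DAPI-based estimates.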